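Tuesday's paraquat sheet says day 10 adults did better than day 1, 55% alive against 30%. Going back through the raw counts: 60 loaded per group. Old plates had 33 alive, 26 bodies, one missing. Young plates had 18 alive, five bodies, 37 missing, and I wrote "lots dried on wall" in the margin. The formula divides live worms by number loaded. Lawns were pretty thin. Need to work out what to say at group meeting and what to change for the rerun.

I'll say that the apparent advantage came from counting missing worms as dead. Among those accounted for, survival was 78% for young (18/23) and 56% for old (33/59). With 62% of the young missing, probably from fleeing paraquat on thin lawns, I can't claim the reverse result either.

For the rerun, I'll make these changes:

- I'll spot concentrated bacteria centrally and add a palmitic acid ring (10 mg/mL in ethanol) to every plate.
- I'll load three plates of 30 per age and check the walls within two hours.
- I'll record live, dead and lost worms separately at each check, censoring losses in Kaplan-Meier curves.

If losses still exceed about 15%, I'll move both ages to liquid in 96-well plates and retitrate the dose.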